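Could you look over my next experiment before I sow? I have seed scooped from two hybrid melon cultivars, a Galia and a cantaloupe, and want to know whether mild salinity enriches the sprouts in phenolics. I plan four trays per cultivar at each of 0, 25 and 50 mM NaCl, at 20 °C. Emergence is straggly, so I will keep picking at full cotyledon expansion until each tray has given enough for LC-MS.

Melon sprouts that reach the same stage a week apart can differ more in phenolic composition than your salt treatments will, and can respond differently to salt. Accumulating picks can therefore hide responses or create false ones. Evidence is limited and cultivars differ, so measure this in both of yours.

1. Germinate about 200 seeds per lot to set harvest windows. Sow enough for each tray's smaller cohort to yield 0.1 g dry.
2. Start with harvests on days 6 and 14, allowing salted trays one or two extra days. Take only fully expanded sprouts, counting and excluding overgrown ones.
3. Count, weigh, freeze and freeze-dry each tray's cohorts separately. Sample the same organs and record shoot and root lengths.
4. For each compound and class, fit salt, cohort, cultivar and their interactions, with tray as a random effect. Compare doses within cohorts.
5. Report w, the late share of dry mass. For whole trays, calculate C = (1 − w)E + wL from the early and late concentrations, E and L. Recalculate with the control's w to see how much the changed mixture contributes.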